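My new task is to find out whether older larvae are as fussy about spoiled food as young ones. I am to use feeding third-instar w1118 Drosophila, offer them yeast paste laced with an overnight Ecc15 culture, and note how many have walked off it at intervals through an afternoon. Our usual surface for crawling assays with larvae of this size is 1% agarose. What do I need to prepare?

The surface needs thought first. Second instars desert live, stationary-phase Ecc15 food on LB or apple agar and stay with it on agarose. Whether third instars do the same is an open question, so on agarose alone I could mistake a plate effect for an age effect.

I'll therefore pour both LB and agarose and give each surface clean and laced patches of 100 µL. The laced paste gets 100 µL of cells, at OD600 200 in PBS, per 0.5 g of yeast. After a 30-minute rest at room temperature, I'll add larvae and watch all four conditions for 2.5 hours. Second instars on LB will be my positive control, and the large majority should leave.

The clean patches will tell me whether older larvae simply roam more. Assuming they stay there, equal leaving from laced food on both surfaces means agarose is fine for them, and leaving only on LB means I adopt LB. If they stay on both, I'll report no rapid escape only after confirming the dose and seeing the second instars leave.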